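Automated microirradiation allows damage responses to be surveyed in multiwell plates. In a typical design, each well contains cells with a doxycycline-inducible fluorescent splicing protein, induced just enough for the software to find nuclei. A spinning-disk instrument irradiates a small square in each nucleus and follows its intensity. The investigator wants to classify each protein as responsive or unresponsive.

Ordinarily, unchanged squares are scored as unresponsive, but this can miss proteins too occupied with splicing to relocate. Give each protein three additional wells. Induce one to roughly threefold higher expression, creating a surplus. Treat the others for an hour with 50 μM DRB or 100 nM spliceostatin A, which can free molecules by halting transcription or splicing. Accumulation in all three, absent with vehicle, suggests that supply was limiting, though it does not demonstrate normal recruitment. This explanation is not widely tested, so look for faster photobleaching recovery in treated, undamaged nuclei.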